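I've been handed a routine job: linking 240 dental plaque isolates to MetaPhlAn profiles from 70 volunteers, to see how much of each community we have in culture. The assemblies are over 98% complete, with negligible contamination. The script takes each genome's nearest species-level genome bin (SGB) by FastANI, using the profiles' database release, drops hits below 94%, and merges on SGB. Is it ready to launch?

Poor assemblies would be most people's first concern, but these are nearly complete and clean.

What bothers me is that the merge key is generated twice, by different means. Two sorting rules can part company over a whole class of objects without raising any error. Mine are genome-wide identity and MetaPhlAn's marker detection. Wherever they diverge, I'd count a cultured organism as uncultured, probably understating our coverage.

Gut isolates can carry different labels under the two methods, bin-wide, even with matched releases. I don't know that plaque isolates do, so I'll measure it. With 240 genomes I can cover every member of every bin: simulate tenfold reads from each at our read length, then profile with our exact version, database and settings. Each should give one dominant SGB. I'll take MetaPhlAn's label for bins that uniformly disagree, judge mixed bins isolate by isolate, and recover hits below 94% wherever it assigns them. The merge can run after that.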